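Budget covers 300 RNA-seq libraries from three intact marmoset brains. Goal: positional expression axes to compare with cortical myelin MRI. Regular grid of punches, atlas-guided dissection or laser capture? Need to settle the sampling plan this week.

Use a regular grid of punches, spaced along the cortical surface and given atlas labels afterwards, plus some outside cortex. Positional axes need even coverage and known coordinates, and the nearly smooth marmoset cortex suits this well.

1. Allocate about 70 cortical sites and 20 across subcortex, brainstem and cerebellum in each brain, using the same side and matched positions. Cortical expression is comparatively uniform, so contrasts between structures can help define axes that better explain cortical myelin. That takes 270 libraries and leaves 30 for adjacent duplicate punches, a pooled RNA control in each batch and failures.
2. Get the MRI before cutting, ideally in vivo if the animals are still alive. Keep the sampled hemisphere unfixed and fix the other for myelin staining and, if needed, ex vivo MRI.
3. Lay out the cortical sites on a template surface, expecting roughly 3 to 4 mm spacing. Include the medial wall, ventral surface and poles, and check that heavily myelinated V1, MT, S1 and auditory core are hit.
4. Cut coronal slabs about 2 to 3 mm thick, freeze them promptly and take punches about 1 to 1.5 mm across. Cover the full cortical depth consistently and trim off white matter, because contamination could create a false correlation with myelin MRI.
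5. Photograph every slab with a scale before and after punching, and register the images to the MRI.
6. Randomise brain and position across extraction and library batches, aiming for 20 to 30 million read pairs per library. Use ribosomal depletion throughout if RNA quality is uneven.

Derive the axes without the myelin map, using partial least squares of expression against coordinates on all structures normalised together, and only then select the cortical scores. The benefit of noncortical samples is uncertain in marmosets, so compare with a cortex-only fit. Validate by holding out each animal, and test the correspondence against spatial null maps, with and without oligodendrocyte genes.

Atlas-guided dissection is better if you mainly want comparisons between named areas or cannot register the slabs, but it averages away gradients within areas. Laser capture is worthwhile only for a question about layers, since it would divide your spatial coverage several times over.

Before committing, rehearse the punching and extraction on spare tissue to confirm the RNA yield.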